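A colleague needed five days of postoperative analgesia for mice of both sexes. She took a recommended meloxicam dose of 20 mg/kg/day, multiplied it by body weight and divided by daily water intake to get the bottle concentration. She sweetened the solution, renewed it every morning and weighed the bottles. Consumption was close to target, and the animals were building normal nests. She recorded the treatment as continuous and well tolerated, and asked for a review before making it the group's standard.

This regimen should not become the standard, because her records support neither conclusion.

Bottle weights show how much was taken over a day, but mice do most of their drinking in darkness. Once intake stops, the fraction of drug left is 0.5^(hours ÷ half-life). For meloxicam, at about 2.3 hours, that is 16% after six hours and 3% after twelve. Plasma levels can therefore be several times the estimated therapeutic range at dawn and below it later in the day. Sweetening, renewal and preloading do not prevent this.

Raising the dose would be dangerous. Five days at 20 mg/kg/day can already injure the gut, and females in particular may lose substantial weight or develop peritonitis. Nesting and grimace scores can stay normal despite the damage.

She should have the veterinarian examine the treated mice, and then revise the plan as follows.

1. Choose a drug with evidence of steady levels by this route. Carprofen is a better candidate, although its efficacy needs confirming for her operation. Cover surgery and early recovery separately.
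2. Limit meloxicam to short-term use. A 5 mg/kg subcutaneous injection gives roughly six hours at estimated therapeutic levels. Once- or twice-daily injections leave gaps, and frequent ones risk toxicity.
3. Validate any untested regimen in males and females, measuring plasma at the end of darkness and the end of the light phase, near both the start and finish of treatment.
4. Examine the stomach and small intestine histologically, even in animals that appear healthy, remembering that lesions are patchy.
5. Include treated, unoperated mice in the pain assessment. Weaker grip, less wheel running and slightly higher temperature can accompany meloxicam and be mistaken for surgical pain.

The evidence is narrow and may not apply to other strains, lower doses or sustained-release products. The therapeutic range is borrowed from dogs and cats, so daytime loss of relief remains unproven. Late-afternoon pain assessments will help her check whichever treatment she adopts.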